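When a signal disappears, was its source destroyed, or did it leave? Enzymes attached to zeolite particles by a binding peptide can leach away if crosslinking is too mild. The particles lose activity as though the enzyme had been damaged, but the missing activity can be found in the liquid.

A molybdenum disulfide filter coating that fades in storage invites a diagnosis of oxidation. Yet a coating that was never dried may simply have floated off, probably for want of close contact with its support. In each case, lost attachment imitates destruction.

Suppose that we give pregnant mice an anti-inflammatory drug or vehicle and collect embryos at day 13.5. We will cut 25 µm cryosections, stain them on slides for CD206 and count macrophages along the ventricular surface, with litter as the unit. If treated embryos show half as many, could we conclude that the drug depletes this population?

This too is a count of surface-bound material made after liquids have had a chance to remove it. The lining is the support, the macrophages are the bound layer, and cryosection processing strips some from both groups. A drug that merely weakened adhesion could increase that loss and look like one that depletes cells.

We could not claim depletion, because slide-mounted sections lose and displace these macrophages. Use an agarose cover, which keeps untreated cells near their living density and position.

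1. Embed each brain in agarose with the ventricles unopened.
2. Cut 500 µm vibratome slices, minimising rinses and transfers.
3. Re-embed each slice in agarose, then immunostain through the gel.
4. Count attached and free cells separately, away from the cut faces.
5. Check retention under the drug by imaging reporter-positive slices before and after staining.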